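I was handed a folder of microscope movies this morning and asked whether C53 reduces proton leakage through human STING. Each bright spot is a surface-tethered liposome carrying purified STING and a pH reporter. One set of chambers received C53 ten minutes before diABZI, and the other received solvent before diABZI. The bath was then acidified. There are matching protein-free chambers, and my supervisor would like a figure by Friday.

Does the pretreatment matter? In cells, early C53 can trap STING in pre-Golgi puncta that still activate TBK1, so lost LC3 lipidation wouldn't isolate the channel. There I'd dose between Golgi arrival and lipidation, and check trafficking by imaging, especially as labs report conflicting results. But these spots are liposomes, and STING has nowhere to travel. I can use the movies as they are. I'll fit each spot's initial fluorescence slope, average within chambers, subtract the matching protein-free rate, and compare C53 with solvent. A slower corrected rate will indicate inhibited flux.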